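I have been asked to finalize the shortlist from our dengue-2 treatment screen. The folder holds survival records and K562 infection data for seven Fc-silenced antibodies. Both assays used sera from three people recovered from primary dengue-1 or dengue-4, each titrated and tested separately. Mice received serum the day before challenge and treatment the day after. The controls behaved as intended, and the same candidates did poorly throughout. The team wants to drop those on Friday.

Could I be throwing away something useful? That risk arises when candidates are judged only against mouse immune serum or a fusion-loop monoclonal. Treatment seems to depend partly on outcompeting the enhancer, so failure against those reagents need not mean failure against the antibodies people make.

Here the enhancing sera were already human, from primary infections with serotypes other than the challenge virus. Three donors were examined individually, and the culture work used the same material as the animal work. The concern does not apply, and I have no reason to request another experiment.

I will do the ordinary analysis. Within each donor's serum, I will plot survival and compare each candidate with the nonbinding Fc-silenced control. Alongside that I will list relative infection, meaning the percentage infected with serum plus candidate divided by the percentage with serum alone. Then I will drop the consistent failures and advance the antibodies that protected. My summary will describe this as protection in a passive-transfer model, and Friday's decision can go ahead.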